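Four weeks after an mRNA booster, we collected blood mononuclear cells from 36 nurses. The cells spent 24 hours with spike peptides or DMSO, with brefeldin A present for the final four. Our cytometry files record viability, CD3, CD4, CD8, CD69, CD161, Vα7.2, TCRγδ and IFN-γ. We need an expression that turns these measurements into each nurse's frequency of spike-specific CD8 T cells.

Start with how a cell becomes positive. Specific T cells respond first. Over a day, their IFN-γ recruits mucosal-associated invariant T (MAIT), γδ and NK cells, which can end up outnumbering them among producers.

CD3 gating removes NK cells, but most MAIT cells enter the CD8 gate. Let f be their share of it, m their responding fraction, and c the conventional responding fraction. Ignoring γδ cells for simplicity:

Measured response = (1 − f)c + fm.

Subtracting DMSO, with Δ denoting the increase over that control, gives:

Net response = (1 − f)Δc + fΔm.

The second term survives because DMSO supplies no peptide response to activate bystanders. With illustrative values of f = 0.04, Δm = 10% and Δc = 0.3%, we would report about 0.7%. Requiring CD69 cannot eliminate the term, since bystanders express it too.

We recover Δc by making either f or Δm negligible. An eight-hour stimulation does the latter. For the existing files, remove TCRγδ+ and Vα7.2+CD161-high events from live CD3+ singlets, then gate CD8. Divide the IFN-γ+ count by this conventional CD8 count and subtract the equivalent DMSO fraction.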